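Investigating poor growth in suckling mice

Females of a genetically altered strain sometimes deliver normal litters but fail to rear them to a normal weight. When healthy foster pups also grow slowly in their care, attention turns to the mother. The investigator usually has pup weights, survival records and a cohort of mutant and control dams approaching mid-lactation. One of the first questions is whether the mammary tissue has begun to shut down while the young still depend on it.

The answer depends above all on which glands are collected. The inguinal #4 gland is the traditional choice because it is large and easy to dissect. However, the five pairs arise under different developmental signals and can regress independently. A dam may have severely involuted thoracic #3 glands while her #4 glands show normal markers, and her pups feel the loss either way. Both positions need a full analysis from the outset.

1. Note which teats are in use and whether any pups have died. Expose and photograph every pair before removing tissue.
2. Take and weigh #3 and #4 from all dams, along with any unusual gland and its control equivalent. Label each separately. Never replace a shriveled gland with a healthier neighbor.
3. Assign one side to fixation and the other to snap-freezing, using the same assignment throughout. Divide both glands if a pair is asymmetric. Before freezing, free #3 of muscle and #4 of its lymph node.
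4. Quantify alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at each position.
5. Test the genotype effect position by position, with dams as the experimental units. A regional effect requires that the within-dam difference vary with genotype. Significance in only one gland is insufficient.

The diagnosis rests on loss of alveoli with increased pSTAT3 and cell death and decreased pSTAT5. Casein staining cannot certify an adequate supply. Normal findings at both positions shift suspicion toward milk quality, let-down or maternal care, whereas normal findings in #4 alone apply only to #4.

Interpret a regressed gland alongside the nursing records, since reduced suckling may be cause or consequence. Examine virgin and late-pregnant females to exclude failed development.

The evidence behind this practice is narrow. It does not establish how often #4 misleads, or that #3 is always the more susceptible gland.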